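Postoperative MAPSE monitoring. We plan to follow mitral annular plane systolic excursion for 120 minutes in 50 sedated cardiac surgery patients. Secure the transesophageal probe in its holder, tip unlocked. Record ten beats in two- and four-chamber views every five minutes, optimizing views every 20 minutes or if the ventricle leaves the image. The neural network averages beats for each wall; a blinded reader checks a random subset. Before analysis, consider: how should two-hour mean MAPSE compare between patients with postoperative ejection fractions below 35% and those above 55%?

Long-axis shortening contributes much of the stroke volume, so MAPSE generally falls with ejection fraction. The question is whether anything here could obscure that relationship.

A passive probe can drift, and readjustment may produce small steps in the trace. However, a 20-degree alignment error costs only about 6% of the excursion, or roughly half a millimeter, although foreshortening can add some error. To erase the group difference, drift would have to remove several millimeters selectively from the better ventricles. With regular reoptimization and about 25 time points averaged, that is unlikely. It matters more when interpreting a brief change in one patient.

Cardiac surgery and sedation can also depress longitudinal motion despite a preserved ejection fraction, particularly at the septum. This may narrow the gap, but your groups are far apart in function, and both share those exposures.

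You should expect a clearly lower two-hour mean MAPSE in patients with ejection fractions below 35%. As rough estimates, I would anticipate 5–7 mm against 8–11 mm in those above 55%, with some individual overlap. Compare the same walls in both groups, and don't be surprised if even the preserved group falls below usual outpatient values.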